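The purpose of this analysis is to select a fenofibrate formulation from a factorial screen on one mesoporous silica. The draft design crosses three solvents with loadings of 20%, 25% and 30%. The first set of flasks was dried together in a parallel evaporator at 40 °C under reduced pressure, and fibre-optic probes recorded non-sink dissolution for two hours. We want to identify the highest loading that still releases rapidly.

Evaporation temperature will be added as a factor before any loading is rejected, because it can outweigh solvent choice. Drying everything at 40 °C risks crystals and slow release throughout, probably through saturation before adsorption.

We will repeat each combination vented, at its solvent's atmospheric boiling point, applying vacuum (below 10 mbar, 30 minutes) only after visible liquid disappears. Because the benefit is unconfirmed in this apparatus, paired curves will be compared using f2 = 50 log10[100/√(1 + D)], where D is the mean squared difference in percent released. Values below 50 will count as different, and loading will be chosen under the faster condition.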